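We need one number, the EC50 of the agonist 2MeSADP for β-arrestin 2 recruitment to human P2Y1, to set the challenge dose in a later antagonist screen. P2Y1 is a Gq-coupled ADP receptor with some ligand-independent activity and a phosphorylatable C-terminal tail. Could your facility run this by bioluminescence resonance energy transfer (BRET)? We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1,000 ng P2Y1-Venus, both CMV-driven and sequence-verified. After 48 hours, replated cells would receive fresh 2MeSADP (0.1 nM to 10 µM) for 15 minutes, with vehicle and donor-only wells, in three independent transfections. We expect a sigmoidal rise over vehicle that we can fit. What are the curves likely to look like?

The 0.1 nM to 10 µM range should bracket a potent agonist like 2MeSADP, and fifteen minutes is reasonable for recruitment. Donor-only wells will correct for luciferase bleed-through, and a tenfold excess of acceptor plasmid normally helps the signal. The harder question is how much arrestin will still be free to respond when the drug arrives.

A microgram of CMV-driven plasmid in HEK293T cells should produce a great deal of receptor, while your arrestin donor is deliberately scarce. P2Y1 has some ligand-independent activity, and even a small active, phosphorylated fraction of that large pool could occupy most of the tagged arrestin. Cells also release ATP and ADP, particularly when handled, so replating may add stimulation. Because BRET reports the fraction of donor close to an acceptor, agonist can add little once that fraction is near its ceiling.

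Your controls would not rescue this. Subtracting vehicle would hide the basal recruitment without restoring the response, and three transfections would reproduce the same problem. I therefore expect a high baseline over donor-only wells, with flat or shallow curves and a poorly constrained EC50. A usable rise is possible, but I would not stake the screen's challenge dose on it.

I suggest we first run one receptor titration, holding arrestin at 100 ng and using 10, 30, 100, 300 and 1,000 ng of P2Y1-Venus, balanced with empty vector. Each level would receive vehicle, saturating 2MeSADP or a P2Y1 blocker such as MRS2500. A fall below vehicle with the blocker would indicate basal recruitment, although no fall would not exclude stably bound arrestin. We would then run your three full curves at the receptor level giving the best agonist window, and carry that same level into the screen, since the EC50 can depend on expression.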